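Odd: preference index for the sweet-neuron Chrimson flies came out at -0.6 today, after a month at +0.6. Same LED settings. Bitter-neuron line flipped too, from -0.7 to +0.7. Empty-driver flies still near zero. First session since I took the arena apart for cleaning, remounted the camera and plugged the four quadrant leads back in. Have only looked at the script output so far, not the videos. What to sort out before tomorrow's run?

Almost certainly the script's idea of which quadrants are lit no longer matches the arena. Both lines reversed at full strength while the controls stayed at zero, which is just what swapped labels would produce. Most likely the leads went back into the wrong sockets. The other candidate is the camera, since a 90 degree rotation or a mirrored image exchanges the two diagonal pairs, whereas a 180 degree rotation does not.

Start by opening one of today's videos beside an old one. If the illumination or an indicator is visible, you should see the sweet flies still gathering in the light. Compare a fixed landmark, such as a screw or the loading port. If it has moved around the image, the camera or arena orientation changed, and if it hasn't, suspect the leads.

Then, with the arena empty, command each quadrant on by itself and note where it lights physically, where it appears in the image, and which region the script assigns to it. If the camera's filter blocks red, lay a scrap of paper on the lit quadrant to mark it. Test all four, because both things could have changed. Restore the original wiring or orientation, or, if that is awkward, update the mapping in a dated configuration file so that older recordings keep the old one. Also realign the quadrant masks and check focus and light intensity, since reassembly can shift all three.

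Today's data should be recoverable. Record the faulty mapping before unplugging anything, then reanalyze the videos with the true assignments and log the correction. Simply reversing the sign is valid only if the test shows an exact exchange of the pairs and the masks still fit.

Label the leads and sockets, mark the camera's position, and run one group of sweet flies first thing tomorrow. If they come out near +0.6, carry on as usual.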